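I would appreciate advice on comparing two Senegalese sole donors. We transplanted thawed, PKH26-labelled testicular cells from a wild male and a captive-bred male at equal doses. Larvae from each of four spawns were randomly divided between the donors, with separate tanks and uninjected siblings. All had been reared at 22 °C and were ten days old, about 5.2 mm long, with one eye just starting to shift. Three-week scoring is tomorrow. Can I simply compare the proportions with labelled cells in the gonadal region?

Yes, the ordinary comparison is appropriate. Recipient stage causes trouble when larvae are injected well before metamorphosis or near its end, since incorporation falls and a good donor can look poor. Yours were all just entering metamorphosis, so that concern does not apply.

1. Code the tanks so that the scorer cannot tell which donor was used.
2. Look at the uninjected siblings first, and set a criterion for a positive that excludes their autofluorescence.
3. In every tank, divide the fish with labelled cells in the gonadal region by the fish examined.
4. Calculate the difference between donors within each spawn. Report those four differences and their mean with a confidence interval, since tankmates are not independent replicates.
5. Present survival separately, next to that of the controls.

You can read a consistent difference as one between these two cell preparations. With a single male of each origin, it will not tell you about wild and captive fish in general. Whether the recipients make donor gametes must be tested once they mature.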